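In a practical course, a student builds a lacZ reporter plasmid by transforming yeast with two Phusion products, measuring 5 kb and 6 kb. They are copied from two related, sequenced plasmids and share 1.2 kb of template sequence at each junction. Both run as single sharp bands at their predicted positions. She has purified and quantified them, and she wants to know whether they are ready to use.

**Question 1. When can a clean band conceal a fragment that yeast cannot assemble?**

This can happen when a long amplicon, especially one above 3–4 kb, relies on primer-added overlaps of about 60 bp. An entire overlap can be absent while the length changes by only around 1%. In that setting, one re-amplifies with short primers at the extreme ends and switches polymerase if the fragment fails.

**Question 2. Could her bands be concealing the loss of an overlap?**

No, they could not. Each shared region is 1.2 kb long. Losing a few dozen terminal bases would leave more than a kilobase of homology, far more than yeast needs. Losing the whole region would remove a fifth to a quarter of the fragment, which would be obvious on her gel.

**Question 3. What should she do next?**

She should keep her Phusion products and transform about 50 fmol of each, with no additional test. As with any assembly, she should then confirm the construct in a few colonies and sequence the plasmid she intends to keep.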